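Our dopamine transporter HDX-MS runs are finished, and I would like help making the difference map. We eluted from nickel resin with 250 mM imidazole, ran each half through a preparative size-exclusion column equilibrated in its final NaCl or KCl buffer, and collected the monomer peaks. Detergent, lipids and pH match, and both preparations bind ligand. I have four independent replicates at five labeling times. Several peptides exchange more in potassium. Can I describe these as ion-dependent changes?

Yes, provided they exceed your measurement error. Trouble can arise when a nickel eluate is merely diluted into the two buffers, because leftover imidazole may alter exchange in one state more than the other. Your size-exclusion step separated the protein from imidazole and placed it in each target buffer, so the ordinary comparison applies and add-back controls are unnecessary.

1. For every peptide and labeling time, calculate ΔD as mean uptake in K+ minus mean uptake in Na+.
2. Calculate its standard error as √(s₁²/4 + s₂²/4), where s₁ and s₂ are the standard deviations in the two buffers.
3. Set a significance threshold from your replicate scatter. Values around 0.3–0.5 deuterons are common, but use your own.
4. Give most weight to differences that hold at consecutive times and agree across overlapping peptides.
5. Color the structure by significant increases and decreases, marking gaps in coverage separately.

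Describe the significant increases as reduced protection in potassium relative to sodium, and list the column buffers in your methods.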